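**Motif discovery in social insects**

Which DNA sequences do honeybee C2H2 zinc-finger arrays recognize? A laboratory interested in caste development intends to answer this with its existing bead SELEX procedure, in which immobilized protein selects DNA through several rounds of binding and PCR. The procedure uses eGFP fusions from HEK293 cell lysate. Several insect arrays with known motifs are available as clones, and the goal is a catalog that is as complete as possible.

Compare protein sources before screening. For human C2H2 arrays, bead SELEX succeeds about half the time with wheat germ extract and below a fifth with HEK293 lysate. Bee arrays need not follow suit, but if they do, lysate would leave avoidable gaps in the catalog.

Express about a dozen insect arrays with known motifs both ways. Use matching eGFP fusions, beads and washes on one plate, with duplicates and an eGFP-only control. Treat blanks as unresolved, and change to wheat germ only if it recovers clearly more expected motifs.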